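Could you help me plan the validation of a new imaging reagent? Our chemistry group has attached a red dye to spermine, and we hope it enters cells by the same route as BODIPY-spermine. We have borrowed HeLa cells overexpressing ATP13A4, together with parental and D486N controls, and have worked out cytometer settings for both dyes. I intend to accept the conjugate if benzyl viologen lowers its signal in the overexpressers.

Change that acceptance rule, because it could discard a good probe. Uptake driven by overexpressed ATP13A4 can persist under benzyl viologen, although the drug works against native uptake in certain cells. Use the competing substrate methylglyoxal bis(guanylhydrazone), abbreviated MGBG.

1. Preincubate each of your lines for 30 minutes with vehicle or 10 µM MGBG.
2. Add your conjugate or BODIPY-spermine to separate wells at 1 µM. Wash after two hours and measure fluorescence and viability, as overexpressers are vulnerable to MGBG.
3. For each dye, calculate D as the background-corrected wild-type mean minus the D486N mean. Fractional inhibition is 1 − D(MGBG)/D(vehicle).
4. Accept ATP13A4-dependent uptake if D(vehicle) is clearly positive. A fall with MGBG, even a partial one, adds support when the control lines stay steady. MGBG is too nonspecific to settle the matter alone.

Only one overexpression background underlies this recommendation, so first test both blockers against BODIPY-spermine in your HeLa cells. A drug that fails against the established probe cannot judge your new one.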